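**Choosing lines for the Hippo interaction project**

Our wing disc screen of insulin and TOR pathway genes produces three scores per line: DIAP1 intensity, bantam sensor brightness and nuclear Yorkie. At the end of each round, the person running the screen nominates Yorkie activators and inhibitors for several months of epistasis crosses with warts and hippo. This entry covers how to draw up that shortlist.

1. **Leave the direction unassigned at first.** Lines that raise TOR can lose DIAP1 and bantam activity with Yorkie output intact. Lines that lower TOR can accumulate underphosphorylated nuclear Yorkie in the pouch while losing target binding and expression. The screen scores could thus select false inhibitors and label real ones as activators.
2. **Rank candidates by transcription.** This step matters most. Test fj-lacZ, ex-lacZ and the minimal diap1 enhancer, because one reporter can miss a change.
3. **Run Yorkie RNAi alongside.** A flat signal is informative only if the reporter can drop.
4. **Send conflicting cases for ChIP.** Budget 150–200 discs per genotype and include IgG, unrelated-locus and knockdown controls, since enrichment is modest. Induce TOR inhibition throughout grown discs 8–10 hours before harvest to preserve yield.
5. **Nominate lines whose reporters move.** Prefer those with matching occupancy changes and stable unrelated genes. Route lines that lose only DIAP1 protein and bantam activity to caspase staining. Keep those stocks, because Yorkie independence rests on sparse, largely negative evidence.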